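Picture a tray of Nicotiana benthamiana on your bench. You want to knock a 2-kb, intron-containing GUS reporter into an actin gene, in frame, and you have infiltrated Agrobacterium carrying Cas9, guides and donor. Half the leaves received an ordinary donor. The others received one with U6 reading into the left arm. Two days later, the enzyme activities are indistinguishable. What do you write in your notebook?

If you write "U6 doesn't work," you have condemned a promoter after trying just one placement. From the opposite end it may boost knock-in severalfold, even with an insert this long. Retreat to the ordinary donor, and months of regeneration may yield nothing.

So build the missing construct, with U6 beyond the right arm, facing back in. Run all three side by side with the same nuclease and guides, on at least three separate occasions. Divide each day-two activity by the ordinary donor's and keep the highest. We know too little to promise that the right end always wins, which is why you test both.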